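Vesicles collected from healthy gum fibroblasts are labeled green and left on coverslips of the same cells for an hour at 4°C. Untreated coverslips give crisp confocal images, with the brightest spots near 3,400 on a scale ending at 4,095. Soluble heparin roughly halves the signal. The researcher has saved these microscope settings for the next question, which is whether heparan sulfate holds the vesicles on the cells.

Those bright spots have room to rise only 1.2-fold, which is too little.

To see why, write a pixel's background-corrected signal as gbN, where g is gain, b is vesicle brightness, and N counts bound vesicles. Removing heparan sulfate multiplies N by R. The treated/mock ratio recovers R only if g and b stay constant and pixels remain unsaturated.

Heparin inhibition does not require R < 1. That highly sulfated competitor can block attachment even where native chains obstruct it. With fibroblasts, digesting either surface can give R around 2 to 2.5, potentially pushing 3,400 to 8,500.

It follows that gain should be reset on a digested pilot, covering 0.1 to 5 times control linearly. Treat cells and vesicles separately with heparinases I and III, verify removal, and repurify and count-match the vesicles. Using fluorescence per nucleus from independent pairs, estimate R = exp(mean(ln(treated/mock))). Values reliably above one support a barrier, while those below support anchoring.

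Findings vary between labs, so let these digestions establish the direction for your gum cells.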